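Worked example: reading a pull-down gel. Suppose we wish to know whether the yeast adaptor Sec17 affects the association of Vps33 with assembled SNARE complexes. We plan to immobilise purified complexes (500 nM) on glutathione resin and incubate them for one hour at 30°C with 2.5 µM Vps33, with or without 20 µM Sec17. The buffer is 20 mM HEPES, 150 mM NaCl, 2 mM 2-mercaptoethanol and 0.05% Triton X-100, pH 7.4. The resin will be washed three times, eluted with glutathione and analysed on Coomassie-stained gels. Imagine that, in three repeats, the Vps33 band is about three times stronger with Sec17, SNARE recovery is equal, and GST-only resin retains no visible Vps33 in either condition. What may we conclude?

Sec17 is present at 20 µM, eight times the concentration of Vps33 and forty times that of the SNARE complexes, and the comparison tube receives no substitute protein. Could that much of any protein improve Vps33 recovery, by crowding the solution or by acting as a carrier?

Converting to mass puts this in proportion. Sec17 is about 33 kDa, so 20 µM is roughly 0.7 mg/ml, occupying less than 0.1% of the solution volume. Crowding generally needs tens to hundreds of milligrams per millilitre to shift binding appreciably, so it cannot account for a threefold change here.

A carrier helps when a dilute protein is being lost to tube walls and other surfaces. But Vps33 at 2.5 µM is already roughly 0.2 mg/ml, and the buffer contains 0.05% Triton X-100, which suppresses such adsorption. To explain the result, about two thirds or more of the Vps33 would have to be lost without Sec17, which is implausible under these conditions.

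The controls cover the other simple explanations. GST-only resin retains no visible Vps33 even with Sec17 present, so Sec17 is not making it precipitate or stick to the beads or tag. Equal SNARE recovery shows that the stronger band does not come from having more bait, and the three repeats show that the difference is reproducible.

We may therefore conclude that Sec17 promotes the association of Vps33 with assembled SNARE complexes, increasing the amount retained about threefold under these conditions. Because the components are purified, no additional yeast factor is needed. The figure describes what survives three washes, so it is not a measured change in affinity, and it leaves open whether Sec17 contacts Vps33 itself or alters the SNARE complex to favour its binding.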